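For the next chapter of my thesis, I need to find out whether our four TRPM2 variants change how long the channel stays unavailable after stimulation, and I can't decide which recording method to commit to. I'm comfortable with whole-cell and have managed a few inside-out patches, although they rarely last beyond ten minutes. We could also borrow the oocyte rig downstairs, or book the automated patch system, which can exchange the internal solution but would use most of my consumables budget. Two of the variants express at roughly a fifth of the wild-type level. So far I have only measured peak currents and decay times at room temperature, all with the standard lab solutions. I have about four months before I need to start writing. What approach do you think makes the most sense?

Assuming human TRPM2, I'd commit to inside-out patches. The inactivated channel appears to bind even the nanomolar calcium left by EGTA, and ADPR stabilizes that state, so you need to wash out both.

1. Use 1 mM EGTA in the pipette, large tips for weak expressers, and 10 µM diC8-PIP2 in all baths.
2. Inactivate with 32 µM ADPR and about 110 µM free calcium, then wash in 10 mM CDTA, pH 7.1, without magnesium or ADPR, to reach picomolar calcium.
3. Probe with a few 1 to 2 s pulses over ten seconds to five minutes. Compare recovery time constants and plateaus in six to eight patches per variant, with time-matched unstimulated controls.

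Pilot wild type for two weeks, comparing EGTA with CDTA, because recovery is partial and may be hard to quantify. It won't predict recovery in cells. If nothing recovers, compare whole-cell inactivation rates at matched current sizes and report recovery as a lower time limit. Book the automated system only if CDTA works but your patches fail.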